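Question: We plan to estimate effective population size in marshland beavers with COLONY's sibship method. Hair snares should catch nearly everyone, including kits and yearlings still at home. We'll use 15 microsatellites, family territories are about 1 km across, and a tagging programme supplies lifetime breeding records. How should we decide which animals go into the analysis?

Best answer: You have a near-census made of family clusters, so any thinning of relatives needs a spatial limit. Set that limit wider than a cluster and you also delete established members of other groups, with effects that simple theory may miss.

For you, those would be related breeders in adjacent lodges. Removing siblings ought to raise the estimate, yet in densely sampled wolves, thinning well beyond a territory can cut it by roughly 40%. Support is thin and the cause unknown, so in beavers an underestimate is only a suspicion.

Start by thinning first-degree pairs within one territory width, 1 km. Repeat at perhaps 0.5 and 2.5 km, noting each sample size. Then calculate a demographic effective size from your number of territorial adults and the mean and variance of lifetime offspring that gain territories. Favour the distance that tracks it. Pack number roughly does this job for wolves, but don't substitute lodge number without calibrating it.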